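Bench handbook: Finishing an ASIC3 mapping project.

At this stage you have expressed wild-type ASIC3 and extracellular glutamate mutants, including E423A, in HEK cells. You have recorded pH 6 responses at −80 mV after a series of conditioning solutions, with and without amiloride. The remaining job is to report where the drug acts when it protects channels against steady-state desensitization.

1. Inspect each mutant's drug-free curve first. A displaced midpoint means lost protection could reflect altered gating with binding intact.
2. Repeat the wild-type curves at +50 mV, spacing points 0.05–0.1 pH units apart near the midpoint. Expect protection to shrink to roughly 0.1 units as block is relieved.
3. Compare decay times and pH 7/pH 6 current ratios at both potentials. Amiloride still changes these after depolarization, so neither can stand in for protection.
4. Report protection that fades alongside block as supporting a pore contribution, since voltage dependence cannot prove a site.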